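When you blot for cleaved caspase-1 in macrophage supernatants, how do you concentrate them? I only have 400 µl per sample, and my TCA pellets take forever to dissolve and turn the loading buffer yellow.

I would switch to methanol/chloroform precipitation, which suits 400 µl and avoids the acid. The yellow color is residual TCA acidifying the bromophenol blue, and that acidity, often combined with overdrying, also makes pellets hard to dissolve.

In a fume hood, add 400 µl methanol and 100 µl chloroform to 400 µl of cleared supernatant. Vortex and spin at about 14,000 g for five minutes. The protein forms a thin disc at the interface, so remove the upper layer without disturbing it. Add 500 µl methanol, mix and spin again, then remove the liquid and air-dry for only about five minutes. Dissolve in 25 to 40 µl of reducing sample buffer and heat at 95°C for five minutes.

Stimulate the cells in serum-free medium or Opti-MEM if you can. At 10% serum, your sample contains over a milligram of protein, which gives a stubborn pellet and distorted lanes with either method. Run a 12 to 15% gel and transfer to a 0.2 µm membrane to retain p20 and p10, checking which fragment your antibody detects. Supernatant from cells treated with LPS and nigericin makes a good positive control.

Your existing yellow samples are probably recoverable. Add 1 M Tris base, 1 µl at a time, until they turn blue, then heat and vortex again. If you prefer to stay with TCA, wash the pellets twice with ice-cold acetone and dry them only briefly. A 3 kDa centrifugal filter is another option for serum-free samples if you keep losing pellets, though it is slower and costs more.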